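Phloroglucinol staining is meant to reveal lignin, the wall polymer that helps anthers open. It mainly detects one building block, however. A mutant's anthers can barely stain yet retain lignin fluorescence and open normally, probably because the polymer's composition has changed. Whenever a test favours one version of a substance, a different version can pass for a smaller amount.

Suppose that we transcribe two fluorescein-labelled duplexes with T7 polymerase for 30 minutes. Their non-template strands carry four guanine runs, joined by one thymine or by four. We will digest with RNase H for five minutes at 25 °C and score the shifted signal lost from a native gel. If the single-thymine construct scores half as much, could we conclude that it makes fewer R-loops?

This comparison also changes a target's form while trusting one test to report its amount. RNase H corresponds to the stain, and an R-loop whose displaced strand forms a tight G-quadruplex corresponds to the poorly stained wall. Such R-loops can partly withstand mild digestion, most with single-base loops, probably through greater stability. The lower score could therefore conceal an equal or higher yield. Findings vary between labs, so settle it as follows.

1. Sum both shifted bands in the undigested lane and divide by total lane DNA signal.
2. Replace GTP with 1 mM ITP plus 4 mM GMP. Both bands should disappear.
3. Substitute 7-deaza-GTP plus GMP. Only the slower should disappear.
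4. Run untranscribed DNA, slowly cooled in 100 mM KCl and 40% PEG-200, as a quadruplex-only marker. Do not count bands that match it.
5. Follow digestion over time at 25 and 37 °C, and report resistance separately from yield.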